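When does a second result count as confirmation?

In herpes-infected cells, inhibiting or deleting the viral polymerase prevents a rise in host transfer RNA. Genome replication seems necessary, yet another nonreplicating mutant still causes the rise. Both polymerase blocks possibly mislead by lowering total viral RNA.

On protein blots, antibodies from different suppliers can pick the same wrong band, probably because they recognise overlapping regions and bind the same bystander. In each case, one weakness could fool every test.

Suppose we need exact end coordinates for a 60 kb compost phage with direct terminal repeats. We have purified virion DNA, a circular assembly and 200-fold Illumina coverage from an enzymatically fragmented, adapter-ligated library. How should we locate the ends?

The handy clues, read-edge peaks and coverage steps, depend on one library as the antibodies depend on one region, so their errors are linked. Missing terminal fragments would draw both inward and shorten the apparent repeat.

Ion Torrent libraries can, for unknown reasons, miss one end by about 75 bp despite sharp, reproducible agreement. For our library this is only a suspicion, to be settled as follows.

1. Take the strongest peaks near the coverage steps as approximate ends, and their span as a likely minimum.
2. Design outward-facing primers inside the repeat, 150–250 bp from each candidate.
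3. Sanger-sequence virion DNA directly at both ends, even if the first matches.
4. Find where the signal halves and an untemplated A appears. Record the preceding base, and recalculate the repeat.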